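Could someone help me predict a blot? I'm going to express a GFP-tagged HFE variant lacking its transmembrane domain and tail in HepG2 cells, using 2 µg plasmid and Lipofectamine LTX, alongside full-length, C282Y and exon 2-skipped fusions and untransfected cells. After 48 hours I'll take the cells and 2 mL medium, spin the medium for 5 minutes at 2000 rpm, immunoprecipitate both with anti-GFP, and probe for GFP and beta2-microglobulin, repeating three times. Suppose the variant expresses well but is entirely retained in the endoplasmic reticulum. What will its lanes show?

Without its membrane anchor, I'd expect this HFE to be soluble in the ER lumen, assuming the fusion preserves its signal peptide. If it is entirely retained, none reaches the medium by secretion.

I do wonder about leakage, since lipofection kills some cells, a gentle spin leaves small debris, and immunoprecipitation concentrates the whole 2 mL. That could give a trace, but a strong band would need substantial lysis, which is unlikely in a healthy culture. The C282Y medium, also from an ER-retained protein, offers a useful though membrane-bound comparison.

I also wouldn't equate retention with failure to bind beta2-microglobulin. They assemble in the ER, and this variant keeps the alpha3 domain that C282Y disrupts, so binding depends on whether it folds.

I therefore predict a strong GFP band in the cell immunoprecipitate, at roughly 65 to 70 kDa and slightly below full-length. The medium immunoprecipitate should be essentially blank for both GFP and beta2-microglobulin, because free secreted beta2-microglobulin isn't captured by anti-GFP. In the cell lane, I'd expect a 12 kDa beta2-microglobulin band if the variant folds, and little or none if misfolding causes its retention. Retention alone doesn't settle that band.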